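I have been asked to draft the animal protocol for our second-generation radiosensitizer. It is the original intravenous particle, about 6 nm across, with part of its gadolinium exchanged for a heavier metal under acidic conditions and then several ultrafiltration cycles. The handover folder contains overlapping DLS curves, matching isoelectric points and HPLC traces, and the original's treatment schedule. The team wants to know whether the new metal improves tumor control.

What catches my eye is repeated ultrafiltration of something sitting right at the kidney's filtration limit. If the smallest particles went out with the washes, what remains could circulate far longer. Nothing in this folder rules that out. DLS weights by diameter to the sixth power and can overlook a shift of 1–2 nm, while the other assays say little about clearance. I will leave the irradiation time blank.

First I need both particles sized in one session by Taylor dispersion with ICP-MS detection. I will fit the traces as sums of Gaussians so fragments do not distort the answer. Each component's mean elution time t and variance σ², with capillary radius r, give D = r²t/(24σ²). Thermal energy kT and viscosity η then give the diameter, kT/(3πηD).

Most of my effort belongs in the time course, which I need however the sizing turns out. I will use both particles, our tumor model and the therapeutic dose. Sampling starts with the old interval, 1, 4 and 24 hours, and day 7, with no fewer than three animals each. I want every metal quantified in blood, tumor, kidney, liver, spleen and whatever else the beam crosses.

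I must resist simply picking the tumor maximum. Both particles could peak together while one still fills the circulation. For each, I want the window when blood and adjacent tissue have dropped and the tumor still holds plenty. If the drop happens between samples, I will add points. MRI could help there, although less gadolinium per particle changes its signal.

Tissue metal ratios matching the injectate would support stability without proving it. Higher liver uptake would call for enzymes and histology. Should the windows differ, I will also need groups irradiated at matched intervals to judge the metal itself.

The evidence behind my size worry is slim, so I will borrow nobody's longer delay either.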